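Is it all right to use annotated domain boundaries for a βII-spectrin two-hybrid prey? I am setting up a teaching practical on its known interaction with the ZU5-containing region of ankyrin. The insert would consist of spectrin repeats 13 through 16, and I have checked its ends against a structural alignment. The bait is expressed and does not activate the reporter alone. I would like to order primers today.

Yes, order them. Starting inside a domain is worthwhile when a neatly bounded prey may carry its own inhibitor. In β-spectrin, the element to worry about is the first helix of the second calponin-homology domain, which can suppress binding near the amino terminus even after the first domain is removed. Your insert contains only repeats 13–16, so that helix is absent. Ankyrin recognizes folded repeats 14–15, which your design preserves. Keep the repeats whole, confirm prey expression, and run the usual empty-vector controls alongside the pair.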